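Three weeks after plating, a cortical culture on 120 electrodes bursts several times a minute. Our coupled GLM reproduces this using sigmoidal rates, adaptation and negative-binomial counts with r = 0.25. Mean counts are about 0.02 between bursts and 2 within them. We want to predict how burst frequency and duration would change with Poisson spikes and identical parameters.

Counts with mean λ have variance λ + λ²/r, which here is 1.08 times Poisson between bursts and nine times within them. Ignition should therefore change little.

During bursts, saturation blunts upward fluctuations, while repeated zeros can topple the activity. Hence the excess noise apparently ends bursts, and removing it should leave them frequent but longer. Expect sparse bursting instead after refitting under Poisson.

To preserve the original behavior, sample Poisson(gλ), drawing g from Gamma(shape 0.25, scale 4) independently per electrode and bin. This prediction is qualitative, so measure the change by freely simulating both.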